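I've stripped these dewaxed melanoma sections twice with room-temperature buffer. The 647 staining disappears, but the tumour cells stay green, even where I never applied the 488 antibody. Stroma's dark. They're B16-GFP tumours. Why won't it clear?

The green is most likely the tumour's own GFP. Strongly expressed GFP can stay fluorescent through paraffin processing, and stripping removes antibodies while leaving fixed GFP in place. That explains why it's confined to tumour cells and appears where you never applied the 488 antibody. Losing the 647 signal suggests the strip is working, so stop before you damage the sections.

Survival varies between GFP variants, tissues and labs, so confirm it. Dewax and rehydrate an untouched section, mount it in aqueous medium without retrieval and image it unstained, ideally beside a parental B16 tumour at the same settings. GFP should be diffuse and mainly green, and match anti-GFP staining in far red on an adjacent section. Granular signal in several channels, or the same glow in the parental tumour, points to autofluorescence instead.

The easiest fix is to leave green as a tumour marker, bearing in mind that it may miss dim cells, and move that antibody to 555, or to 647 in another round. Before reusing a channel, apply secondary alone to check that the previous primary has really gone.

If you need 488, try heat retrieval on a spare section, using citrate at pH 6 and about 95°C for 20 minutes, which may destroy the remaining GFP fluorescence. If it has already survived that, try 3% hydrogen peroxide in mildly alkaline buffer under bright light for 30 to 60 minutes. This also lightens melanin, but can damage epitopes and lift sections, so recheck your targets.

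Treat any 488 staining you've already measured in tumour cells as unreliable until you've repeated it in a clean channel.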